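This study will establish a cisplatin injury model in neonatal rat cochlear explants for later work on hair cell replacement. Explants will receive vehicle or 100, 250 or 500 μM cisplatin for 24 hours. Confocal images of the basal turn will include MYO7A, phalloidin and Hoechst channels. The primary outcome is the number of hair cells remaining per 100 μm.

A remaining hair cell will be defined as a phalloidin-stained bundle or cuticular plate overlying an intact nucleus. MYO7A positivity will not be required, because in mouse explants 500 μM cisplatin can almost abolish that signal in preserved cells, probably through translational inhibition. Marker counts could thus mistake near-total preservation for near-total loss. Since this cannot be assumed for rats, both counts will be compared at each dose, and parallel explants will undergo a 24-hour washout. Restored staining with stable structural counts will be interpreted as marker recovery in existing cells.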